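A kinase assay is intended to show what phosphorylation does to a protein. But protein produced in bacteria may already carry phosphate, probably attached by host enzymes, so further treatment achieves little. Any input can look unimportant when the control has obtained it from another source.

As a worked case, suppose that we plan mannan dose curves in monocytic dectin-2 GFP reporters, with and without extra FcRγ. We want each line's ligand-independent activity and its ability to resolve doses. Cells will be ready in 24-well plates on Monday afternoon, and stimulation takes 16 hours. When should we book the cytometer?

Here the counterpart of pre-existing phosphate is the culture's own glycans, which dectin-2 probably detects once extra adaptor sensitizes the cells. A Tuesday reading alone would count that response as ligand-independent.

Testing for self-recognition takes longer, because GFP clears slowly. On Monday, start cultures in 25 mM mannose, 25 mM galactose and ordinary medium. Mock-stimulate on Wednesday afternoon, and book Thursday morning. A reduction specific to the competitor, mannose, supports glycan recognition if dectin-1 signalling is unaffected.

Sensitization can also reduce transmitted information despite brighter responses and a lower EC50. Reserve enough time to collect about 100,000 cells per line across ten doses in ordinary medium, and compare their channel capacities.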